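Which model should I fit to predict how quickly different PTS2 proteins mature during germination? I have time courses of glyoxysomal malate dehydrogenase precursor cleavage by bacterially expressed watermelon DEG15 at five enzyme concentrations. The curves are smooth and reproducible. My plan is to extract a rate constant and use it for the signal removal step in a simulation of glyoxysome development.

Hold off on fitting, because your constant may describe general proteolysis. Nonspecific DEG15 and unrelated proteases can both trim this particular precursor to mature size. First test fresh enzyme on thiolase and glyoxysomal citrate synthase precursors. Use its kinetics only if both produce clean mature bands that buffer and inactive enzyme do not. Bacterial DEG15 may process neither, even when given calcium and calmodulin. In that event, leave the parameter undetermined. This check still needs validation, ideally with dimer isolated from plants, which would also be a better source for your rates.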